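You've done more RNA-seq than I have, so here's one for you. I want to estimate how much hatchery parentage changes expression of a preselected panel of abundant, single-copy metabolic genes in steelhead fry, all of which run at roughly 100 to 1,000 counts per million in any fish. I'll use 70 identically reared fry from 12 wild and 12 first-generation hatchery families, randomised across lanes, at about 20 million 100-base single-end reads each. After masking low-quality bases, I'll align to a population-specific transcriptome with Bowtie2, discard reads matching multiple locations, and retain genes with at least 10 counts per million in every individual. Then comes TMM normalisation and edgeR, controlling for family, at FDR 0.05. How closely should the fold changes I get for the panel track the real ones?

I start with the fry, which is netted, waits briefly and is killed. Could its metabolic transcripts have changed by the time they are preserved? Stress signalling starts within minutes, but abundant metabolic messages generally take much longer to shift substantially. It would take a long wait or a feeding difference that lined up with parentage to bias the comparison, and identical rearing with ordinary prompt sampling makes that unlikely.

Next I follow a transcript into the pipeline, where it could be discarded for matching several locations. Steelhead retain many duplicated genes, but this panel is single-copy, and the reference comes from the same population. Redundant isoform entries could still cost reads, so I would collapse them to genes, but a similar fractional loss in both groups cancels in the ratio.

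Then I wonder about the count filter, which could remove a weakly expressed gene that is switched off in one group. These genes sit ten to a hundred times above the cutoff in every fish, so they will all pass. Changing the background gene list could nudge adjusted p-values, but would barely move TMM factors or the panel's fold changes. At this depth each gene gets roughly 2,000 to 20,000 reads per fish before alignment losses, so counting noise is only about 1 to 2%.

I therefore expect the fold changes to track the real ones closely, with little systematic bias and with precision set mainly by variation among families. If family means vary by a rough 15 to 20%, then 12 families per group gives 95% intervals of about ±13 to 17% on each ratio. Since family is nested within parentage, I would control for it by summing siblings' counts and comparing the 24 families, then report estimates for the whole panel, whether significant or not.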